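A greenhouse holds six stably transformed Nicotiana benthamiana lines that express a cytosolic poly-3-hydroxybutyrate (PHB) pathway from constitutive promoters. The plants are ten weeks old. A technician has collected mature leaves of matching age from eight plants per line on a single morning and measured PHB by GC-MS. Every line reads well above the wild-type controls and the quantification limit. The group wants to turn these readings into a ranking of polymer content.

Polymer content is the sum of net synthesis over time, so it equals the average net rate multiplied by the duration. After agroinfiltration, a low cytosolic rate multiplied by only three to five days can fall below detection, which justifies re-infiltrating on day 5 and harvesting on day 13. These lines are stably transformed, however, so synthesis has had weeks to proceed, and the totals are already quantifiable. The single harvest therefore suffices. Divide each calibrated PHB amount by its tissue mass, average within lines, and rank the means with their uncertainties.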